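What does the length of a DNA molecule tell you about its origin? Biochemists use length on a gel to count how often a reverse transcriptase jumps from one template to a second. But jumps to another copy of the first can give equally long products, inflating the count. One measurement lumps together whatever happens to agree in it.

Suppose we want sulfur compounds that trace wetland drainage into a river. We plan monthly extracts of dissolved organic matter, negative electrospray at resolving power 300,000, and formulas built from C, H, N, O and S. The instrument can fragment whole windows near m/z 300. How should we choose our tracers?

Again, identity hangs on one number, so anything sharing that number gets the expected name. Our band is a peak about 1 mDa wide, and our expected product is a CHOS formula. We risk crediting sulfur with other ions' signal. Fragments can look inside the peak, as sequencing looks inside a band, although they won't give proportions.

Even a symmetrical peak with a unique CHOS formula can conceal ions containing P, Cl or F. So fragment the candidates, and match measured precursor-minus-product differences, within ±0.2 mDa, against losses that include those elements. Do this before filtering by formula. Where contradictory losses recur more often than decoys, reassign with the extra elements, and seek confirmation at higher resolution before adopting that tracer.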